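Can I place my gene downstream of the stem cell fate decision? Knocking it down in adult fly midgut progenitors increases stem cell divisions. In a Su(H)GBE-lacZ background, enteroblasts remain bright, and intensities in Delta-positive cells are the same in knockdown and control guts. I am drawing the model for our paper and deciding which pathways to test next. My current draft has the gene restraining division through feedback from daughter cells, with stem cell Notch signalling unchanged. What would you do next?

First retest the claim that stem cell Notch is unchanged. These cells normally have a little Notch activity, which Su(H)GBE-lacZ fails to detect. Your groups could match even if the knockdown eliminated that activity, and imaging for longer is unlikely to help.

1. Cross in E(spl)mβ-lacZ, which generally labels stem cells faintly and enteroblasts strongly. If you cannot borrow it, validate an mα or m3 readout. Avoid substituting m8, which also oscillates in stem cells independently of Notch.
2. Prepare reporter controls, reporter flies with your knockdown, reporter flies with Notch RNAi, and flies lacking the reporter. Use esg-Gal4 with temperature-sensitive Gal80, raise them at 18°C, and hold all adults at 29°C for up to a week. Match dosage among reporter carriers.
3. Stain for DNA, Delta and β-galactosidase. Call small Delta-positive cells stem cells and their Delta-negative progenitor neighbours enteroblasts, preferably with esg-driven GFP as a guide.
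4. Find imaging settings that lift control stem cells above reporter-free background. Add a shorter, cross-calibrated exposure if enteroblasts saturate.
5. Take mean intensities within eroded three-dimensional masks, then subtract the median for the same cell type in reporter-free guts.
6. Plot all values without a positivity cutoff, and compare genotypes using guts as replicates.
7. Verify that Notch RNAi erases the faint signal. It also produces stem-like clusters and removes bright enteroblasts, so rule out spillover by finding signal in control stem cells with no bright neighbour.

If your knockdown shifts stem cells towards the Notch RNAi baseline, keep Notch in the model. If they stay at control levels, clearly above that baseline, testing other pathways is reasonable, although daughter cell feedback would need its own evidence. Support for this reporter is qualitative, so avoid translating intensity ratios into activity ratios. Stable β-galactosidase can also hide brief or recent changes.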